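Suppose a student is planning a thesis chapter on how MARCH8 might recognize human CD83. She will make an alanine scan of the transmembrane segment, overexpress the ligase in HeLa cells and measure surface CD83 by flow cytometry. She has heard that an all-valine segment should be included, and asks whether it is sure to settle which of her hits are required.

**1. Is the replacement sure to settle it?**

No. It has to reach the surface, and it tests only the residues it changes. She should still make it, because a single substitution can cause resistance even where the native sequence is dispensable, and her scan alone cannot distinguish that from a true requirement.

**2. What should she build and measure?**

She should replace the whole segment with the same number of valines, leaving the flanks alone. She then compares surface staining of wild type, polyvaline and one resistant mutant after two days with or without ligase. Poor expression calls for a different scaffold. For hits at native valines, polyleucine is untested but is the first alternative to try.

**3. How should she read the outcome?**

If polyvaline is on the surface but resistant, she should confirm that another ligase downregulates it and add candidate residues back, taking even a small rescue seriously. If it is as susceptible as wild type, she should write that the changed side chains are not required, although particular substitutions impair downregulation.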